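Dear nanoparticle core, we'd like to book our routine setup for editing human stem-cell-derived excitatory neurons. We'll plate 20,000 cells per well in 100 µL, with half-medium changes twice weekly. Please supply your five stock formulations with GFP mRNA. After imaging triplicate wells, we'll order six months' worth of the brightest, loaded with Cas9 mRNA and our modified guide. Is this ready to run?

Thanks for the details. We notice that the product you'd order in bulk is never among those you test, because its contents change after selection. Contents influence how a carrier behaves, and not equally for every carrier, so first place may not transfer.

Your test particles would hold one short transcript, and the production batch a long transcript with a small guide. The lipids probably differ in how well they enclose, protect or release that mixture. You could spend six months with needlessly low editing and blame the guide.

We'd add a stage before you commit. In human neurons, the formulation that wins comfortably on GFP can edit markedly worse than a dimmer one. We can't say how common that is, so use the images only to verify delivery and flag toxicity.

Let us make small lots of all five with Cas9 mRNA and your guide at 1:1 by mass. Give three wells each 125 ng total RNA, and three more a lower dose. Sequence after about two weeks, and send us mean indel fractions with viability. We'll then remake the best performer for you to try on a new differentiation, and schedule the large batch once it holds up.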